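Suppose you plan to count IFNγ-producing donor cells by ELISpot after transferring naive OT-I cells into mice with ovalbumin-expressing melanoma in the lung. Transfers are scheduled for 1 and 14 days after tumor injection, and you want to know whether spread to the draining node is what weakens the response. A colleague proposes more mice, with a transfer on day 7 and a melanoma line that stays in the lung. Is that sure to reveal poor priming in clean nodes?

**How do the spots arise?** Each marks a cell that secretes IFNγ on restimulation. Cells that recognized antigen and divided without gaining that function leave no spot. Small, established lung nodules can produce just this outcome in tumor-free nodes, for reasons that remain unsettled.

**What goes wrong without the extra mice?** Day 1 transfers can respond well, while day 14 tumors are older and may also have invaded. You could therefore blame invasion for a failure that preceded it.

**Is the addition sure to reveal the defect?** No. Results differ between labs, so you must test your own model. Transfer dye-labeled cells on days 1, 7 and 14 with both lines. Five days after each transfer, measure division by flow cytometry, plate equal numbers of sorted donor cells with peptide-pulsed dendritic cells, and screen the nodes by Trp2 quantitative PCR. If day 7 cells divide in clean nodes but give far fewer spots than day 1 cells, conclude that invasion is unnecessary. If they match, conclude that the defect is absent at that stage.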